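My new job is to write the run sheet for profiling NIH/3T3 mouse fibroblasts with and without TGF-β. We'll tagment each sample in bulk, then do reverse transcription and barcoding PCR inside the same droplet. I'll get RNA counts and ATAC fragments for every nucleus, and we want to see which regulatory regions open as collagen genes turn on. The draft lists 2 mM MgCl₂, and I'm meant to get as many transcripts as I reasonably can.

My first impulse is to increase magnesium, stretch the incubation and pick the highest UMI count. Either change does yield more RNA. Either also lowers the share of ATAC reads falling in peaks, or FRiP, and I need those peaks to find the regions that open. An RNA-only score would never show me the damage.

So the important edit is to pair the move to 4 mM MgCl₂ with two additions before encapsulation. I need decoy DNA that cannot be amplified, at 1 µM, and an oligo complementary to the Tn5 adapter with its 3′ end blocked, at 0.5 µM. I must calculate all three for the finished droplet, allowing for dilution by the other inputs.

In mouse fibroblast nuclei, on the platform where this is established, either additive brings FRiP back to roughly the 2 mM level with no RNA lost. Using both is at least as good, though not shown to be required.

I'll specify both, set reverse transcription to 42°C for 90 minutes, and require FRiP beside UMIs per nucleus for any later revision.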